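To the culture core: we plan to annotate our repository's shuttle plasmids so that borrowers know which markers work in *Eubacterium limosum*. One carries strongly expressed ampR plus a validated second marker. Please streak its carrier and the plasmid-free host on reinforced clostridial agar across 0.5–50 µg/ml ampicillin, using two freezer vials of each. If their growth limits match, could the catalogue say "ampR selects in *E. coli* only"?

That wording turns an observation about one compound on solid medium into a statement about every way of selecting in a host. Protection can differ between closely related drugs, and between plates and liquid, so even a thorough dose series speaks only for the conditions it used.

We do expect your limits to match, because ampR gives *E. limosum* no resistance on ampicillin agar. Nevertheless, it protects in ampicillin broth up to roughly 5 µg/ml, and permits selection on carbenicillin agar at around 15–25 µg/ml. The difference is unexplained. Borrowers trusting your entry might rebuild a plasmid that they could have used as supplied.

From the requested work alone, the entry should read "not usable with ampicillin on agar; carbenicillin and broth untested". The gene shouldn't be written off until those gaps are filled. We propose running each antibiotic at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, on split plates and in tubes, because the figures above are largely qualitative and may shift in your strain. We would then try any promising plate dose on fresh transformants, with a no-DNA control, and confirm plasmid carriage. Give each drug and medium its own catalogue line with the measured range, and warn borrowers that the customary 50–100 µg/ml carbenicillin is likely to inhibit even marked cells.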